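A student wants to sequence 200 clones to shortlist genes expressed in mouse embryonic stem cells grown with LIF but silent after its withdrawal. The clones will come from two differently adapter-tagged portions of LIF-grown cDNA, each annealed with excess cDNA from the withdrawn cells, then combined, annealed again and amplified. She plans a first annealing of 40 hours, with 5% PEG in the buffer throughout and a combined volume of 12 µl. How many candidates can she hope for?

**1. What will she have to sequence?**

She will have nothing. In suppression subtractive hybridization of embryonic stem cell cDNA, a first step beyond about 18 hours gives no amplifiable library when PEG stays at 5%. The likely reason is that too few single strands remain to form hybrids carrying both adapters, and only those amplify efficiently.

**2. What should she change?**

She should bring PEG to 15% at pooling, without denaturing again, and anneal for another 24 hours. The volume of 55% stock to add is the pooled volume × (15 − 5)/(55 − 15), so her 12 µl needs 3 µl. Libraries then amplify even after a 45-hour first step.

**3. What does that mean for her shortlist?**

A transcript absent from the driver, here the cDNA from withdrawn cells, gains more than tenfold in enrichment. Shared transcripts persist at low levels, so each clone is still a candidate to confirm. She should keep the long first step, raise PEG at pooling and pick her 200 clones from that library.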